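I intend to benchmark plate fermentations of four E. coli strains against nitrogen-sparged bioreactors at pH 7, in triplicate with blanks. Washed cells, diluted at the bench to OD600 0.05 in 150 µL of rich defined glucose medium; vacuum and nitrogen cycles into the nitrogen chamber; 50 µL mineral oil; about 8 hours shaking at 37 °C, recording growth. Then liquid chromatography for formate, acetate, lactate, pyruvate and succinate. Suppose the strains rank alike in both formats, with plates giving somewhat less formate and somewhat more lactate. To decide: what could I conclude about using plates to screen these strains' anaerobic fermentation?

Lower formate makes residual oxygen worth considering, since oxygen inactivates pyruvate formate-lyase and allows formate to be oxidized. But 150 µL of air-saturated medium holds only about 30 nmol, and undegassed oil might add roughly 50 to 80 nmol. Your cycles remove some, and the cells should consume the rest within about the first hour, before most biomass and product have formed. Fermenting even 10 mM glucose yields a few thousand nanomoles of acids per well. Oxygen could therefore trim formate by a few percent, but a large distortion would need a continuing supply, which a working nitrogen chamber doesn't provide.

The more substantial difference is pH. Your reactors stay at 7, while the wells acidify as products accumulate. In E. coli, lower pH favors lactate dehydrogenase and promotes conversion of formate to hydrogen and carbon dioxide by formate hydrogenlyase. A fall of several tenths of a unit is plausible and would push both products in the directions you describe. That could undermine a screen if strains responded differently enough to change places, but your matching ranks indicate that they don't here. Measuring endpoint pH, and trying stronger buffer or earlier sampling, would test this explanation.

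You could reasonably conclude that the plates are a useful screen for the relative anaerobic fermentation performance of these four strains in this medium. The modest shift from formate toward lactate is a format offset, most likely from acidification, and doesn't suggest that the plates failed to become anaerobic. Use them to rank and shortlist strains, and use the bioreactors for absolute yields at pH 7 and for close calls. If you extend the screen to new strains, especially ones that differ in acid tolerance, confirm a few of those in reactors too.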